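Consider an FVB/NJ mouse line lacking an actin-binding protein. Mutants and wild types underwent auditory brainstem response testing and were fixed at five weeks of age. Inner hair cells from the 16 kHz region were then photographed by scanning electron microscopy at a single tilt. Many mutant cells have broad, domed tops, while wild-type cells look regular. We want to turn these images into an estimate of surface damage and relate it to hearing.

The natural first move is to take the regular young adult surface as normal and count departures from it. To see whether that works, consider how a cell comes to look enlarged.

A scanning micrograph records the contour of the apex without showing the cuticular plate's interior. Two processes can produce a bulge. One is pathological swelling. The other is age, since wild-type FVB/NJ plates can broaden and acquire a small knob by about four months, even with good hearing.

Let d be the fraction of cells with detectable damage, and let a be the fraction of the remainder flagged because of age. Ignoring other scoring errors, the flagged fraction is

f = d + (1 − d)a.

When older mice are judged against young ones, a can be substantial, and f overstates d. Separating the terms then requires equally old controls and transmission electron microscopy to see whether the plate is intact inside.

These mice, however, were all fixed at five weeks, when normal plates are regular. The exact onset of enlargement is unknown and the evidence comes from one colony, but the wild-type images confirm the expected appearance. Thus a is effectively zero and f estimates d. The usual count is valid, and it proceeds as follows.

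1. Define normal apical area and contour from the five-week wild types, keeping position and tilt constant.
2. Apply those criteria to both genotypes, recording area and bulging separately.
3. For each mouse, calculate f as cells with abnormal plates divided by cells examined, and compare genotypes.
4. Calculate a separate fraction for fused or disarrayed bundles, since plates and bundles need not relate to hearing in the same way.
5. Plot each fraction against the loss of response amplitude at 16 kHz.

The excess of domed cells can be reported as a mutant phenotype.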